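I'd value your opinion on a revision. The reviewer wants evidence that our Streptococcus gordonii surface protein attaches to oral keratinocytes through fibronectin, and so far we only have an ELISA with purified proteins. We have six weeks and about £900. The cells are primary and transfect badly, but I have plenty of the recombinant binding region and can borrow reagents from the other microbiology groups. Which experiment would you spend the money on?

I'd spend it on blocking fibronectin on the keratinocytes with an antibody, then measuring bacterial adhesion. That tests the host side of the interaction without transfection, whereas competition with your binding region alone wouldn't identify the receptor.

1. In week one, stain unpermeabilised cells to confirm that they have surface fibronectin. Buy an azide-free polyclonal anti-fibronectin antibody and matched control IgG, allowing roughly £500 to £600. Check that it blocks your existing ELISA first, since an antibody that blocks integrin binding may miss your protein's site.
2. In weeks two to four, preincubate confluent cells with antibody or control IgG at about 10, 25 and 50 µg/mL for an hour. Add bacteria at 10 to 100 per cell for an hour, wash, and count by plating or microscopy. Work without antibiotics or serum, because serum supplies fibronectin, and avoid fibronectin-containing plate coatings. Include cell-free wells to measure binding to plastic.
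3. Alongside that, pretreat cells with your binding region at about 0.1 to 10 µM, with an irrelevant protein as the control. If both fragment and antibody inhibit, little extra inhibition when you combine them at saturation would be consistent with a shared pathway. Score clumping under the microscope too, because a region that self-associates may bridge bacteria to the cells and hide inhibition. Unchanged counts with new clumps would hint at this, in which case rely on the antibody or a borrowed blocker (see below).
4. Include a deletion mutant if you have or can borrow one. The most persuasive result is that the antibody reduces wild-type adhesion but barely affects the mutant. Aim for three independent experiments, ideally with different donors, leaving a fortnight for repeats and writing.

Expect partial inhibition, because S. gordonii has several adhesins. If they mask the effect, put your binding region on fluorescent beads and test whether the antibody blocks their attachment, using BSA-coated beads as the baseline.

If the antibody fails in the ELISA, ask your neighbours for a fibronectin-binding fragment of staphylococcal FnBPA or streptococcal SfbI. These occupy fibronectin's N-terminal region, so they make useful blockers provided they compete with your protein in the ELISA. I wouldn't spend these six weeks optimising siRNA.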